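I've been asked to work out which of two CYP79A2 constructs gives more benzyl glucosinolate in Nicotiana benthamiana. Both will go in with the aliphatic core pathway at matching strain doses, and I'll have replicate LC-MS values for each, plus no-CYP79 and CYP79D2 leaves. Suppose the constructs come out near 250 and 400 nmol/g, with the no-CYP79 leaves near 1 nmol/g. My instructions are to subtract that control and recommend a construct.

Is there any reason not to subtract? I know the trace in no-CYP79 leaves can vanish when an active CYP79 is added, as benzyl glucosinolate does with CYP79D2. That would matter if I were chasing a faint side activity. Taking away the full background could wipe it out, and I'd have to leave a reading at the control's level unresolved.

But the most I can undercount by is the background itself, and here that is 1 nmol/g against hundreds. The first construct would be contributing 249 to 250, and the second 399 to 400. That is less than half a percent either way, and it can't disturb a gap of about 150. Quoting ranges would add nothing, and there is no substrate question that calls for microsomes.

So I'll subtract as requested, keep the measured values and both controls in the table, and put the aliphatic pathway in the caption. Then I'll run the usual comparison across replicates and recommend the higher-yielding construct.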